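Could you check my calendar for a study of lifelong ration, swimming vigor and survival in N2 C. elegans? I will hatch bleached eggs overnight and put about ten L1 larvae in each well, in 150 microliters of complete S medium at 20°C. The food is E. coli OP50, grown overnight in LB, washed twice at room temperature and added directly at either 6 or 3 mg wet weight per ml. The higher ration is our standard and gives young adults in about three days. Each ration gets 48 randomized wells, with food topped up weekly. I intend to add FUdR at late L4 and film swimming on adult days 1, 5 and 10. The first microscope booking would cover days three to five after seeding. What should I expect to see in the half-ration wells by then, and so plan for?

Halving the food slows larvae appreciably only if it takes them below the concentration at which they can eat their fill. At 3 mg per ml, each well holds 0.45 mg of bacteria, on the order of a hundred million cells or more, shared among about ten worms. That is still a dense suspension, and small larvae eat far less than adults. They should make only a modest dent in it during the first three days. Any depletion between weekly feeds is more likely to matter in adulthood.

Could the wet weight overstate what they can actually eat? Pellets contain variable amounts of water, but your bacteria are fresh, gently washed and used directly, with no killing or storage step to encourage clumping or reduce their food value. The same preparation already supports normal growth at 6 mg per ml. Complete S medium supplies cholesterol equally to both groups, and the thinner suspension puts less demand on oxygen.

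Dauer formation would really upset your calendar, but it is favoured by scarce food, crowding and warmth. Ten well-fed N2 larvae in 150 microliters at 20°C give little reason to expect it. Overnight hatching also starts both groups at the same stage. A lag of a few hours remains possible, and FUdR given too early can disturb development, but adding it at an observed late L4, as you intend, takes care of that.

I would therefore expect young adults in the half-ration wells at about day three, perhaps slightly smaller or later than the controls, and established adults by days four and five. I am fairly confident that any delay will fit inside your booking, though I cannot predict it to the hour.

Keep the booking and use one calendar for both rations. Late L4 will come before it opens, so look at the plates under a bench microscope from day two to time the FUdR. Plan to film adult day 1 at about day three, with the later sessions around days seven and twelve.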